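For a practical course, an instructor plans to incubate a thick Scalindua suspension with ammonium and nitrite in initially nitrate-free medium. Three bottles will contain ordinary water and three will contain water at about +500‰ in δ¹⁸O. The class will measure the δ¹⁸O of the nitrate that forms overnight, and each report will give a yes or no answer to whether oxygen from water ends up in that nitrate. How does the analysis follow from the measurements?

In dense Scalindua cultures, oxygen isotope effects fitted to labelled-water incubations drift with the water's δ¹⁸O. Anyone estimating those effects needs several graded waters, fitted separately. This class only has to say whether water oxygen reaches nitrate. That requires no fitted isotope effect, so the ordinary comparison of labelled and unlabelled bottles is sound.

Start with where the atoms come from. Let f be the fraction of nitrate oxygen that came from water, either directly during oxidation or through earlier exchange with nitrite. The rest comes from the original nitrite. Approximately,

δ(nitrate) = f × δ(water) + (1 − f) × δ(original nitrite) + c,

where c collects the offsets due to fractionation.

Next, write this for both sets of bottles and subtract. They share a nitrite stock and a culture, and true isotope effects do not depend on the label, so the last two terms nearly cancel:

Δδ(nitrate) ≈ f × Δδ(water).

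If no water oxygen enters, the two sets give the same nitrate value. If even one atom in three comes from water, they differ by roughly 170‰. A few per mil of error in calibration or fractionation cannot turn one outcome into the other, and no exchange model is involved.

The procedure follows directly.

1. Split one suspension among all six bottles, so that only the water differs.
2. Measure the water δ¹⁸O in each bottle to establish the contrast.
3. Filter the final samples and promptly remove leftover nitrite, which would otherwise contribute its own label.
4. Measure nitrate δ¹⁸O, including a nitrate standard prepared in the labelled water to account for any label introduced during analysis.
5. Subtract the unlabelled mean from the labelled mean.

Run the two waters as planned, and answer yes if the difference clearly exceeds the replicate scatter and any shift in that standard.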